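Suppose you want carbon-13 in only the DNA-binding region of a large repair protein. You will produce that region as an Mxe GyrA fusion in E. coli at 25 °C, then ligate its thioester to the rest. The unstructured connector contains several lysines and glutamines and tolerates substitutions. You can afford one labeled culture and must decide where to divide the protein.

**What step matters most?** Pilot several sites unlabeled, comparing Gly with each native residue and estimating intact fusion by gel.

**Why not just consult a cleavage table?** Its favored Lys, Arg and Gln junctions often shed about half their fragment before harvest, while disfavored Gly yields well. This comes from one protein's flexible linkers and might reflect location instead of residue. Other labs' results are mixed, so check yours.

**Which construct gets the carbon-13?** Ligate the candidates, assay DNA binding, and pick the one producing the most working, full-length protein per liter.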